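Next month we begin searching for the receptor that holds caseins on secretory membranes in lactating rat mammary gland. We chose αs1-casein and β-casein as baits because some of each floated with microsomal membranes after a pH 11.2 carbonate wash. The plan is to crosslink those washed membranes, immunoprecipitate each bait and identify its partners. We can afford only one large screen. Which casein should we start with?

Retest both baits with saponin in a buffer that dissociates casein micelles, and expect to choose αs1-casein. Carbonate does not fully empty casein-laden microsomes, and some leftover cargo accompanies the membranes during flotation. Supplementing it with saponin, DTT and 1 M KCl does not cure this. Your β-casein may therefore be residue, and you could spend the screen identifying its luminal neighbours.

Keep samples at 4°C with protease inhibitors throughout. The decisive change is the extraction mixture, which contains 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Resist adding more Tween, as 1% would strip away some of the αs1-casein you want.

Dilute microsomes containing 100 µg of protein five- to tenfold into this mixture, ending at 250 µl, and leave them for 30 minutes. Centrifuge for one hour at 110,000 g and set the supernatant aside. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4, then recentrifuge.

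Take it up in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA, and mix with 1.5 ml of 80% sucrose in the same solution. Layer 2 ml of 40% and then 0.5 ml of 10% sucrose above it. After 15 hours at 35,000 g, draw off 1 ml fractions from the top. Your membranes will be in the upper three.

Probe all fractions, the pellet and the saved supernatant alongside an unpermeabilised sample. Look for floating calnexin and virtually complete release of soluble protein disulfide isomerase. These checks matter because the buffer's superiority rests on qualitative blots. If they pass, expect β-casein to vanish from the gradient while some αs1-casein floats.

Commit the screen to the casein that remains. Its retention could reflect lipid binding, so a protein receptor is not guaranteed, and an extracted casein might still bind weakly in living cells.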